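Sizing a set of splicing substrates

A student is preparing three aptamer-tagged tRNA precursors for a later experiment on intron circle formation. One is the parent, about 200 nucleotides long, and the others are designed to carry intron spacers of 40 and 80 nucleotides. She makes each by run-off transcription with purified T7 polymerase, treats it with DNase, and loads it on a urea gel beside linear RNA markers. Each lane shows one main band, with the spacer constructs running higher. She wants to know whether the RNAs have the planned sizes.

Before converting migration into length, identify the kind of molecule in the lane. Spliced intron circles may retain structure in urea, so circles of equal length can run apart, and a circle with one junction sequence can appear as two bands. Their boundaries must be established by sequencing. These samples, however, came straight from a transcription reaction and have met neither a splicing endonuclease nor a ligase. They are linear, like the markers, and ordinary sizing applies.

First, calculate each expected length by counting from the transcription start to the end of the template.

Second, prepare samples and markers alike. Heat them in formamide loading buffer and run them on a warm, prerun gel, loading little enough to keep the bands sharp.

Third, use a total RNA stain, which shows the markers and any truncated products that lack the aptamer. Measure from the bottom of each well to the center of each band.

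Fourth, choose markers that bracket the samples and fit log10(L) = a − bd, where L is length in nucleotides and d is distance. Use only the range over which the plot is straight.

Fifth, calculate each transcript's length as L = 10^(a − bd) and compare it with the design. The scatter of the markers around the line gives a rough idea of the uncertainty. Steps of 40 nucleotides are easily resolved at this size, whereas the extra base or two that T7 polymerase often adds will usually go unnoticed.

If the estimates agree with the designs, the student can report that the higher bands are longer transcripts of about the intended sizes and proceed to her splicing experiment. A large disagreement should send her back to the template. There is no splice junction to sequence at this stage.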